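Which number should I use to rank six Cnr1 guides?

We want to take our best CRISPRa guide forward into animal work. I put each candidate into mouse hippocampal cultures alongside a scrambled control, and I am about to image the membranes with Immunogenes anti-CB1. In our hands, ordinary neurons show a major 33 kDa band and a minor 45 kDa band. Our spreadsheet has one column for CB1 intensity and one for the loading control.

Decide now to rank on the 45 kDa band, and give the 33 kDa band its own column. With this antibody, an effective Cnr1 guide should increase the minor band roughly two to five times while leaving the major band near baseline. Ranking on the major band could amount to ranking noise, even with a knockout-validated antibody, because needing a gene does not imply following its expression upward.

Totals also compress the differences. Suppose the upper band makes up a tenth of baseline signal. Guides that double and quintuple it would score just 1.1 and 1.4.

Choose exposures that a lysate dilution series shows to be linear for each band. For every sample, calculate (band/loading) divided by the scrambled mean of (same band/loading), and keep both bands in your report.

Not every lab finds this selectivity, so retest your leading guides in fresh cultures before committing animals. Check that Cnr1 mRNA also rises, though perhaps by a different factor, and that a second antibody supports the increase.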